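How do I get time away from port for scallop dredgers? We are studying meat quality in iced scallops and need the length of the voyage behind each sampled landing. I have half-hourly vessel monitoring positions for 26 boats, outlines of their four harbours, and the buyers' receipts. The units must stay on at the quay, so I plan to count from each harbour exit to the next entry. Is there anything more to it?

Counting that way would report some pairs of voyages as one, making fresh scallops look days older. Units go quiet at the quay despite the rules, and perhaps one trip in eight may lack a harbour position at one end. Flagging the silences won't tell you when those trips ended.

Remove impossible positions and give each harbour a zone that excludes dredging and passing traffic. Zone crossings are your provisional boundaries. Then calculate, for each gap:

spare time = gap − (d1 + d2)/v

Here d1 and d2 are the distances to harbour before and after it, and v is steaming speed. Split the track if the boat vanished inbound, returned outbound and had time for a stop. Tune the cutoffs for each harbour on known voyages, and confirm calls against receipts by boat, date and fishing area.

Finally, carry both ends to the quay. Add distance divided by speed for small zones, or the mean gap-free passage time, by harbour and direction, for large ones. Splitting halfway through a gap can count quay time as sea time.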